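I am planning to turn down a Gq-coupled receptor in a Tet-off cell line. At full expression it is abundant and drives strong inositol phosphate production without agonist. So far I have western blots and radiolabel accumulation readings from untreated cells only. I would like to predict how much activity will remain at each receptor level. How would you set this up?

Start from the expectation that a tenfold drop in protein could leave about half the signal. A highly active receptor can behave as though most of its copies are spare, so proportional scaling may underestimate residual activity about fivefold. Saturation of G protein, phospholipase C, or labeled substrate is the likely reason, although this is unproven. Build your own calibration as follows.

1. Treat cells with zero and 1–1000 pg/ml doxycycline. Add doses where protein drops sharply, possibly between 10 and 100 pg/ml.
2. Blot and assay matched wells. Take several exposures and load serial lysate dilutions to quantify weak bands and find your detection limit.
3. Divide each well's inositol phosphate counts by its total incorporated label.
4. Obtain background from cells lacking the receptor. Fully repressed cells may leak enough receptor to signal, so subtracting their reading would erase real activity.
5. Calculate S = (treated − background)/(untreated − background), and plot it against R, the fraction of protein remaining.
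6. Interpolate, or fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. A starting K of 0.1 gives S = 0.55 at R = 0.1. Fit your own K and inspect the lowest points carefully.
7. Confirm that a null or coupling-defective control removes the residual signal. Run a lithium chloride time course to check whether substrate depletion flattens your highest readings.

A vanished band does not establish that signaling has stopped, and a small response to repression does not make the receptor unimportant. Complete silence calls for a knockout.

The starting numbers have a narrow basis in US28, with three-hour accumulation and approximate measurements of total protein. Your curve may be more proportional with a weaker receptor, lower initial expression, or another readout.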